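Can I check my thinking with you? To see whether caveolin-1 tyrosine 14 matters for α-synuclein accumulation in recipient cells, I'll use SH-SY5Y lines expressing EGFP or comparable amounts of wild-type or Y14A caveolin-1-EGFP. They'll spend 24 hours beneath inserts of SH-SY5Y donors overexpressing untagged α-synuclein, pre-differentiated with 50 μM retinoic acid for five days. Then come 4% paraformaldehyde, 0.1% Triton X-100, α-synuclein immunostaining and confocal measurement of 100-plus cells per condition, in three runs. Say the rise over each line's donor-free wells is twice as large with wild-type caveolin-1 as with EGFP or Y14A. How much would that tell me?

Because the donor protein is untagged, the antibody will also see the recipients' own α-synuclein, and the lines could differ in how much they make. Your comparison already handles that, since subtracting each line's donor-free signal removes a standing difference. To mislead you about the source, the donors would have to induce endogenous α-synuclein, perhaps through secreted factors or carried-over retinoic acid. That induction would need to be comparable in size to the transferred signal within 24 hours, and stronger with wild-type caveolin-1 than with Y14A. This is possible, but less likely than transfer from an overexpressing source. Washing the donors limits carryover, and identically treated donors without overexpression would test it.

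Some staining could also be protein stuck to the cell surface, since staining after permeabilisation detects both pools. Surface binding would have to supply much of the extra signal to change the reading. Confocal sections through the cell body should reveal such a pronounced rim, so measuring within the cytoplasm makes this a small concern.

The lines might also differ for reasons unrelated to the construct. Comparable expression removes the most obvious explanation, and the agreement between EGFP and Y14A is reassuring. An unusual wild-type line would remain a consideration mainly if each line came from a single clone.

I would take the result as good evidence that added caveolin-1 increases donor-dependent α-synuclein accumulation, and that this increase requires tyrosine 14. With Y14A at the EGFP level, the mutation has removed essentially all of the added effect, while baseline accumulation continues. The likeliest source is transferred donor protein. The experiment does not separate faster entry from slower clearance, or prove that phosphorylation is what matters about that residue, but it does answer the accumulation question you asked.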